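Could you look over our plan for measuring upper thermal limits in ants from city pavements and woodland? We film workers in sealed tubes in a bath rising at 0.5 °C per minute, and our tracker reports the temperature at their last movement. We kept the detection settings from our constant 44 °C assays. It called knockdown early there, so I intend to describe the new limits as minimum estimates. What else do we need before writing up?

Please drop "minimum estimates", because your limits are more likely too high. Missed twitches make endpoints early, but one false detection after coma overrides them, and warming water may generate bubbles that your static threshold lets through. Four minutes' delay at your rate adds 2 °C. This expectation rests on limited evidence from flies, so check it in your ants.

1. Record dead workers over the full ramp, looking for noise that grows with temperature. Use their maximum signal as a new threshold for each species.
2. Work in 15-second activity sums, subtract the threshold and zero any negatives.
3. Plot activity against measured temperature, and review footage for endpoints long after activity collapses.
4. Most importantly, hand-score some ants from both habitats in each assay type. Calculate tracker minus observer, and test for method and method-by-habitat effects.
5. Compare total distance and last midline crossing too. Define crossings identically for tracker and observer, and report ants that never cross.

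Your habitat ranking may well survive, but treat the temperatures as relative until they are validated.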